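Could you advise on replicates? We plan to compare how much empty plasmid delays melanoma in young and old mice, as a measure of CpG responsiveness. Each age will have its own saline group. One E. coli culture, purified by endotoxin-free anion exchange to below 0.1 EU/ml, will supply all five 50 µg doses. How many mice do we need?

Most people would worry that age alters tumor growth itself, but your age-matched saline groups cover that. My concern is that every replicate shares one preparation, so any unlisted activity repeats faithfully and passes for biology. Gold nanoclusters grown in albumin, for instance, owe some of their brightness to fatty acids riding on the protein. Your age difference could likewise reflect something riding with the DNA, and more mice would only make the wrong attribution look surer.

Kit-purified empty vector can slow tumors even below your endotoxin limit. Triton X-114 extraction removes most of that activity, so a bacterial contaminant is likelier than CpG, although evidence is sparse.

Extract part of your batch three times with 0.03 volumes of equilibrated detergent, then precipitate it. Pilot it beside kit-only DNA and saline, matching dose and supercoiled fraction. Calculate group sizes from the extracted DNA's growth curves, and be prepared for very little effect to remain.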